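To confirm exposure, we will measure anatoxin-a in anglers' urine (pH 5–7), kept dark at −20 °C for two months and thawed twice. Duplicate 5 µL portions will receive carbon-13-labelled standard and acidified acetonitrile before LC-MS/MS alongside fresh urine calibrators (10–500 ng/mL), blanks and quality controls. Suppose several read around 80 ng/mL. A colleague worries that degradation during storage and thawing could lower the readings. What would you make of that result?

Your colleague's concern has a chemical basis, since anatoxin-a breaks down in sunlight and alkaline conditions, and a labelled standard added after storage cannot correct for earlier losses. However, urine at pH 5–7, kept dark and frozen, offers little opportunity for either route. The amine stays largely protonated, and two ordinary thaws add little time for chemical or microbial breakdown. I would expect small losses. More importantly, degradation would lower the reading, so even an improbable 50% loss would mean an original concentration of 160 ng/mL and the same conclusion. It would matter mainly for samples near your lower limit.

Anatoxin-a methods grew largely out of water and algal testing, and urine differs in having abundant salts and metabolites. Your co-eluting carbon-13 standard and urine calibrators deal with the resulting ion suppression. Urine also contains plenty of phenylalanine, which shares the toxin's nominal precursor mass, m/z 166, and could mimic it if unresolved. But your calibrator urine contains phenylalanine too, so interference large enough to imitate 80 ng/mL should be obvious in unspiked urine and would spoil the 10 ng/mL calibrator.

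Provided the blanks and quality controls pass, and retention times and qualifier ion ratios match as usual, I would take these results as confirming anatoxin-a exposure. A reading of 80 ng/mL is eight times your lowest calibrator and probably close to the concentration at collection. Storage gives you no good reason to discount it, although a urine concentration alone will not establish the dose or source.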